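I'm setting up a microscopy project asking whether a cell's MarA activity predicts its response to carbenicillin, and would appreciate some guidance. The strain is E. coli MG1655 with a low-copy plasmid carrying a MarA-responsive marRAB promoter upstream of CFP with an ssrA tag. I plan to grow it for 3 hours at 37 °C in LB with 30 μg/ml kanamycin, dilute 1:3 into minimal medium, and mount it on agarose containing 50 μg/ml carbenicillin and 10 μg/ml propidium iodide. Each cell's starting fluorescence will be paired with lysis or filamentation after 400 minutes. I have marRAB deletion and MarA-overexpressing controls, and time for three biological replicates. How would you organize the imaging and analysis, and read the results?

Let's follow one cell. It is growing quickly in LB, gets diluted into poorer medium, and lands on carbenicillin. Since lysis needs wall growth, could the downshift make it look tolerant? It would have to stall for much of the 400 minutes. With some LB carried over and a carbon source in the pad, a pause followed by growth is much likelier. We can confirm that on a drug-free pad. The kanamycin marker won't protect it from carbenicillin.

Meanwhile, its tagged CFP is turning over within roughly tens of minutes. An hour's wait could blur the starting state, but ten minutes should preserve most of the ranking, and precedes most drug-induced damage. So we mount promptly, keep the timing and temperature constant, and take the CFP images first.

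Our deletion cell has a different experience, because it lacks the repressor MarR as well as MarA. If the reporter retains its MarR sites, that cell may be bright, so we check the promoter before treating it as a dark control. This doesn't undermine comparisons among wild-type cells.

We can go ahead, then, imaging sparse fields in phase contrast and propidium iodide about every five to ten minutes, with minimal CFP illumination. For each starting cell, we record background-subtracted mean CFP, length, early elongation rate and fate. We score lysis from rupture or dye entry, since burst cells can lose their stain, and keep nongrowing cells separate from filaments. We then model lysis probability against starting CFP within each replicate, checking whether size or growth explains the trend, since slow growth can raise fluorescence. If brighter cells consistently filament while dimmer ones lyse, reporter activity predicts the response, and corresponding shifts in the two controls support a role for MarA. Calling those filaments survivors would require regrowth after drug removal.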